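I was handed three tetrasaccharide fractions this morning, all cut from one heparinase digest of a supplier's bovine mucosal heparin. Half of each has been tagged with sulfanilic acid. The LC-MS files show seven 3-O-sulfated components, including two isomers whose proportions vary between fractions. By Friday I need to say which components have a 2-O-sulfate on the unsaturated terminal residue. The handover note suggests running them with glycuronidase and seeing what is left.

What would a leftover peak tell me? It could be 2-O-sulfated, or it could be one of the many 3-O-sulfated tetrasaccharides that resist despite a free 2-OH. The low 6-O-sulfation of this material makes that especially likely, since the enzyme favors a 6-O-sulfated neighbor. Even a fully digested standard would not separate those explanations. I need Δ4,5 2-O-sulfatase as my main test.

I will set the untagged halves aside. From each tagged fraction I will take 100 µL, dilute it three- to fivefold in 5 mM sodium phosphate at pH 7.0, and add 20 milliunits of sulfatase alone. The tubes get 24 hours at room temperature, alongside untreated aliquots and a known 2-O-sulfated tetrasaccharide if we have one.

Then I will overlay the 265 nm traces and check the masses. I am looking for a depleted parent and a growing product 79.96 Da lighter, which is 39.98 in m/z for a doubly charged ion once ion-pairing adducts are accounted for. Retention must change too, or I could be seeing sulfate loss in the source. Anything unchanged is probably 2-OH.

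Products may hide under existing peaks, so I must integrate everything. The varying isomer proportions will help, because each product's gain should track its parent's loss across the fractions. If a peak only partly converts, I will consider coeluting isomers.

Next come diode-array spectra of the untagged halves. With a terminal 2-O-sulfate, the maximum near 232 nm should sit about 2 nm lower. I can trust so small a difference only against known compounds of both types, run identically.

Where the two tests agree, I will assign the position, and everything else goes down as tentative. Glycuronidase cleavage of a separate aliquot would support a free 2-OH, but I will not require it of desulfated products, which may also resist. My report will cover only this position, and any important new structure will need a standard or NMR.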